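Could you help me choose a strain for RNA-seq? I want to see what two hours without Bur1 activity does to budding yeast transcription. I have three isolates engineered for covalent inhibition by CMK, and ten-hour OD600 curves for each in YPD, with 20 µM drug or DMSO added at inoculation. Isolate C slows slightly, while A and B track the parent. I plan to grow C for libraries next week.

Those curves could reject good isolates, because Bur1 inhibition in liquid starts fading within about one cell cycle. Spot serial dilutions of all three and the parent on 10 µM CMK agar and DMSO agar, since plates can sustain inhibition for days. After two to three days at 30°C, choose an isolate that fails only on CMK while the parent grows normally.

Recovery would also confound your two-hour RNA samples. Harvest at 15 minutes, or try redosing both isolate and parent every 20–30 minutes. Labs report mixed results, so verify by immunoblot that Rpb1 linker phosphorylation stays low until harvest.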